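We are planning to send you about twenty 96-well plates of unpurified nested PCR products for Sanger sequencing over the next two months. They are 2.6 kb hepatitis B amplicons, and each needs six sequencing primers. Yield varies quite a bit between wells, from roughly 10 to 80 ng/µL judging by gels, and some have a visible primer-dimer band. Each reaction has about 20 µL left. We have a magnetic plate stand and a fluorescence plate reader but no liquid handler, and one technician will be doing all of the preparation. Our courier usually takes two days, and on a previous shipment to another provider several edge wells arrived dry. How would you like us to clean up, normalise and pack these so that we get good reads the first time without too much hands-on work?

We'd suggest a magnetic bead cleanup, rough normalisation and one well-sealed plate per set of samples, with primers supplied separately. Send one pilot plate first, including weak and dimer-heavy wells, so that problems show up before you prepare the other nineteen.

1. Add 12 µL of SPRI beads to each 20 µL reaction with a multichannel pipette. This 0.6× ratio retains the amplicon and removes primers and dimers. Top up any low wells first so that the ratio holds.

2. Bind for five minutes, place on the magnet and wash twice with 150 µL of fresh 80% ethanol. Air-dry for two to three minutes, without letting the beads crack.

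3. Elute in 45 µL of water or 10 mM Tris without EDTA, and transfer 42 µL to a fully skirted plate, leaving the beads behind.

4. Measure 2 µL with a fluorescent dsDNA assay. Aim for about 10 ng/µL, but leave anything from 5 to 20 alone and dilute stronger wells with an equal volume of water. At 5 µL per read, 40 µL covers all six with some spare. Flag weaker wells, and repeat the PCR for those below about 3 ng/µL.

5. Heat-seal with foil or use tight strip caps, since dry edge wells usually mean that a seal lifted. If you must use adhesive foil, choose a freezer grade and roll the perimeter firmly. Spin, bag individually and pack between padding in a rigid box. Ambient shipping is fine, ideally on Monday or Tuesday.

6. Include each primer at 5 µM, allowing about 200 µL per plate, and email a plate map with concentrations. Leave one well empty in a different position on each plate to confirm its identity and orientation.

Exonuclease I and phosphatase treatment is quicker for plates with clean single bands, but it leaves double-stranded dimers behind. If a well does arrive dry, it can usually be redissolved, so record the volumes you send.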